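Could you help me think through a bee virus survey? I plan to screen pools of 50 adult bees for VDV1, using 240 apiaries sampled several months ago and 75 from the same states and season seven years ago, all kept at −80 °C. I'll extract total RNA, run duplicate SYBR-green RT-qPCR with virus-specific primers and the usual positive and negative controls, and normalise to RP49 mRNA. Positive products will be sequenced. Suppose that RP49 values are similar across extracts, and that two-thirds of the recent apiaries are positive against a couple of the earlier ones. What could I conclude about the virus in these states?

You could conclude that VDV1 was already present seven years ago and has since become far more widespread among apiaries in these states, assuming that they were selected in comparable ways. Prevalence would have risen from about 3% (95% interval roughly 0.3–9%) to about 67% (roughly 61–73%), far beyond sampling error.

The older bees have spent longer in the freezer, so it is natural to ask whether their viral RNA has simply decayed. However, RNA keeps well at −80 °C, and degradation severe enough to erase most positives would also have raised the RP49 Ct values. Similar values across extracts argue strongly against that. Matching the states, season and pool size makes the comparison fair, and sequencing will confirm that the products are VDV1 sequence rather than the closely related DWV-A.

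Report the result as the proportion of apiaries with detectable VDV1 in a pool of 50 bees at each date. It supports a roughly 25-fold increase, although that ratio is imprecise with only two early positives.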